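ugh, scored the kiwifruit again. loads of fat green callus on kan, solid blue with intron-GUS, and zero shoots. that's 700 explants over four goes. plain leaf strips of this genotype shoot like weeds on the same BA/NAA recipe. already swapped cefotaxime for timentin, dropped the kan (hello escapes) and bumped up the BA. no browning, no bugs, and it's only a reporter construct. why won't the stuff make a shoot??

Rotten luck after 700 explants. My bet is that Agrobacterium is hitting wound cells that only make callus on your recipe, while the easy shoots come from other cells. Those escapes suggest the strips can still regenerate after infection.

Kiwifruit callus can often be coaxed into shooting, so here is what I'd try, in order:

- Give the callus its own shoot medium, since continued NAA may keep it proliferating. Put 5 mm pieces of the youngest, most nodular callus on 1, 2 and 3 mg/L zeatin without auxin, with 0.5 mg/L TDZ as a comparison. Allow two passages of three to four weeks.
- Leave kanamycin off half of those plates, keeping the timentin. It can inhibit budding even in resistant tissue, and isolated, solid blue lines should give few escapes.
- Meanwhile, compare NAA with IAA at closely spaced doses on freshly infected strips under kan, keeping the BA. Transformed cells may need a different auxin from plain strips, though that's uncertain in kiwifruit. Keep each mix from preculture through shooting, allow about 150 strips each, and count GUS-positive shoots.
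- Aim infection at the cells that shoot. Use very young leaves with petiole stubs, wound lightly where buds normally form, and compare zero and three days of preculture.

For a quick check, infect 30 strips, grow them without kan and stain as the first buds appear. Blue callus beside white buds points to the wrong cells or hormones, while blue buds implicate selection.

If nothing budges in eight weeks, switch to petioles or internodes on zeatin, ideally with a second genotype alongside.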